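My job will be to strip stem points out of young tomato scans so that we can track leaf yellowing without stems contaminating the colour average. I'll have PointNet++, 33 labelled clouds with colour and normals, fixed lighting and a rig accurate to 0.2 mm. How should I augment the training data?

That is very few examples for a big model, and the rig's accuracy is a tempting guide to how much to vary them. But near-identical copies probably let a network go on memorising positions. If mine does, it will miss stems on new plants, and their green will dilute the yellowing signal.

On data like these, sensor-sized jitter may achieve nothing, while 4-11% of plant height, enough to obliterate organ shapes, can add around 15 points of stem F1. That rests on limited evidence, so I'll search for my own value.

I'll scale to unit height, compute normals, and then add fresh Gaussian coordinate noise at each training load, with clipping off. Colours, normals, labels and the clouds I measure stay untouched. I'll try σ = 0, 0.02, 0.04, 0.08 and 0.12 with several seeds, continue upwards if needed, and settle where validation stem F1 levels off.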